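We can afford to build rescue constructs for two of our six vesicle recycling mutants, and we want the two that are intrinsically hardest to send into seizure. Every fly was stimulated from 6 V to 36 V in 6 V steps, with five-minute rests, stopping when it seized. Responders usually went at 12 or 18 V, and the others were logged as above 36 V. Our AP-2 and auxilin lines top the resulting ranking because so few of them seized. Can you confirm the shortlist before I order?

Hold the order until you have tested fresh flies from a higher starting voltage. Your ranking depends on non-responders, whose initial thresholds need not have been high. Early weak trains can apparently prevent later seizures even across five-minute rests. Because this varies by genotype, you could be selecting the lines most easily protected by the test itself.

Randomly divide each candidate and its matched control between your existing schedule and one of 24, 30 and 36 V. Keep the trains and rests identical, and confirm that quiet flies retain giant fiber responses. Score the fraction seizing by 36 V, then compare mutant with control in each arm using Fisher's exact test.

Build constructs for the lines most clearly resistant under both schedules. A line that seizes like its control from 24 V has not shown the baseline resistance you want. Keep a censored threshold estimate only where the two schedules give matching fractions.

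The protective effect has limited supporting evidence, so your shortlist may survive. Twenty flies per group will expose only large schedule effects, so add flies for close decisions.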